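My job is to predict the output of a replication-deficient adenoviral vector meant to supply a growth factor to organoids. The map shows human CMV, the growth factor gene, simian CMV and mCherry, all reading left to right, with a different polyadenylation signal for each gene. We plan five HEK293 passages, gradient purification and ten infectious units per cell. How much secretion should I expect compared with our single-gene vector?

Matching infectious units only matches gene dose if every genome still has the gene. This one sits between two sequences of common descent, aligned the same way, and will go through many rounds of copying. That arrangement allows recombination to cut out the middle. The sequences needn't look very alike overall, probably because brief shared runs will do.

What would remain? One hybrid promoter and mCherry, in a vector that still grows. I would see a respectable titre and red organoids, with perhaps very little growth factor, and we might decide that the organoids don't respond to it. Sequencing the plasmid wouldn't warn me.

So I expect a shortfall, possibly severe, though the evidence is too limited for a number. Human and simian CMV can recombine at about 61% identity, leaving little of the enclosed gene after three passages, and we intend five. I'll recommend replacing simian CMV with the unrelated EF1α promoter, keeping the different polyadenylation signals. On the stock we actually use, I'll measure growth factor gene and backbone copies by digital PCR, then divide that ratio by the plasmid's ratio. I'll treat the answer as a ceiling on the intact fraction, and ask for a rebuild if it is well below one.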